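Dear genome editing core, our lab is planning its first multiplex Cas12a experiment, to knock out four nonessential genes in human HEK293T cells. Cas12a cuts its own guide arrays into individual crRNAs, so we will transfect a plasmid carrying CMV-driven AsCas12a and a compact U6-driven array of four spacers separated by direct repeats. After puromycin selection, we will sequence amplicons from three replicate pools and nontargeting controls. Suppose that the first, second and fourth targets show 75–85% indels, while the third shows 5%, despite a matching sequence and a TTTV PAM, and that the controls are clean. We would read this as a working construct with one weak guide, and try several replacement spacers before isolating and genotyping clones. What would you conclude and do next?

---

Three targets edited at 75–85%, with clean controls, show that delivery, selection and the nuclease all work. What remains to be decided is whether the third failure belongs to the guide or to the array, since the habit of swapping a weak spacer comes from guides expressed singly.

One difference is that your guides share a U6 transcript, and a run of thymidines, even one created at a junction with a repeat, can terminate it early. That would also deprive you of the fourth guide, however, and it works well. The same observation argues against a general decline along the array or a broad failure of processing.

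A local folding problem is still possible, because a spacer can pair with its repeat or a neighbor and disrupt the hairpin that Cas12a recognizes. Changing the third spacer would usually change that pairing too, so this leads to the experiment you already propose. Inaccessible chromatin is likewise best addressed by trying other sites in the gene. A defect imposed entirely by the second spacer could survive replacement, but nothing here favors it, and several failed replacements would bring it to light.

Could editing be efficient but hidden? Cells lacking all four genes might die even though each gene is individually dispensable. Yet that should leave survivors that escaped at various loci, with no clear reason for the deficit to fall almost entirely on one. Large deletions can escape amplicon sequencing, but they normally accompany plenty of small indels, so they explain a 5% result poorly. Meanwhile, it is well known that some matching spacers with a good PAM simply cut badly, and one in four is unremarkable.

I would therefore conclude, with good confidence, that you have a working construct with one weak guide. Try several replacement spacers in the third position, read the four targets with your existing amplicon assay, and take the best array forward to clone isolation and genotyping as planned. These results call for no redesign or additional controls.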